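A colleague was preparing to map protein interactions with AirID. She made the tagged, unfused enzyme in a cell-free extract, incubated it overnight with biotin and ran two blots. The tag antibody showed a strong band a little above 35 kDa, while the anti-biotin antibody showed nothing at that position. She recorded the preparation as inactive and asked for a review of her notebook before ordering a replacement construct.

The order should wait, because active AirID is expected to give exactly these blots. Looking for biotin on the enzyme works for BioID and especially TurboID, which was evolved by selection for self-labelling. Unfused AirID gives no detectable band of its own even while it can label other proteins. Self-labelling requires accessible lysines as well as catalysis, and AirID may lack them, although the cause is unresolved. The evidence is limited to immunoblots and does not exclude trace labelling.

She should give the enzyme another protein to label.

1. Keep the tag blot, which confirms expression and locates the enzyme.
2. Incubate AirID with biotin, ATP and an AviTag-bearing protein of a clearly different size. Include a no-enzyme control. An enzyme-dependent biotin band at the substrate's size establishes catalysis. It does not establish proximity labelling, since wild-type BirA also passes.
3. Fuse AirID to a bait with a known partner, such as p53 with MDM2. Mix the proteins for one hour at 26 °C, add 500 nM biotin and incubate for three hours with ATP present. Look for biotin at the partner's size.
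4. Run unfused AirID and a non-interacting protein as specificity controls, ideally adding a binding mutant or inhibitor. Include a no-template reaction to identify the extract's own biotinylated bands. Choose a time at which the partner is clearly labelled and the controls remain near background.

If the acceptor substrate is labelled but the partner is not, she should examine binding, fusion orientation and lysine accessibility. If neither is labelled despite good expression, she then has reason to suspect the enzyme, biotin or ATP.

The fusion itself may become biotinylated, plausibly on the bait, so a band there would be no contradiction. For now, her notebook should say that the enzyme is expressed and its activity is untested.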